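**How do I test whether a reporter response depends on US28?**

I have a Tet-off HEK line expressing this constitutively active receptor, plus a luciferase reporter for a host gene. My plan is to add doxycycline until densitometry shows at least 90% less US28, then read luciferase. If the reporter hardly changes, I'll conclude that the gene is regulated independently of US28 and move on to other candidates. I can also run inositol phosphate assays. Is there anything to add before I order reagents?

Add receptor-null cells, and base your conclusion on them. Removing over 90% of US28 from inducible HEK cells leaves about half the raw inositol phosphate signal. Even removing over 99% leaves a fifth to a quarter. Those figures are rough and come from one clone, but they mean that a steady reporter could still be receiving plenty of input from the receptor.

The mismatch is established for inositol phosphates. Whether transcription behaves the same way is not established, so test both readouts.

1. Prepare fully expressing cells, a doxycycline series and US28-null cells in the same background, all with the reporter. A range of 1–1000 pg/ml is workable. Give the null cells matching treatments.

2. Blot each condition at several exposures so that you can measure both strong and weak bands.

3. In parallel wells, label with tritiated myo-inositol and accumulate inositol phosphates for three hours in 20 mM lithium chloride. Divide their counts by total incorporated label.

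4. Check that full expression exceeds the null. Calculate remaining signaling as (reduced − null) / (full − null), and plot it against protein. Don't use the top doxycycline dose as background, since those cells may still be active.

5. Read luciferase across the same conditions, again starting with full expression against the null. If the reporter is higher with US28, apply the same formula to it.

If the reduced cells match the null for a readout, repression is sufficient for that readout. If they remain well above it, US28 is still acting, however faint the band, and a small doxycycline effect is no reason to dismiss it.

Keep US28 as a candidate if the reporter differs between expressing and null cells. Move on only if those two give the same reporter reading while the inositol phosphate assay confirms that the receptor is active.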